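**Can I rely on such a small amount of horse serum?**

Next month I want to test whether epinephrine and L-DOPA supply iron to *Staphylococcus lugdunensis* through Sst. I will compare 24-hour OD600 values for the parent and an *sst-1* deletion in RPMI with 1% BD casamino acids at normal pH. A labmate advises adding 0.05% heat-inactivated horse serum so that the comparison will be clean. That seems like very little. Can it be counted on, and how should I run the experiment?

**Best answer:** Yes. With 0.05% heat-inactivated horse serum in that medium, neither strain grows unaided, and 50 µM norepinephrine rescues only the parent.

You need it because, without serum, the parent imports iron through Sst and grows well with no ligand added, while the deletion often fails. The carrier is probably a catechol-like impurity in the casamino acids. The mutant is simply short of iron, and either FeCl₃ or restored *sst-1* genes will make it grow. Left alone, this background could hide a benefit from epinephrine or make an inactive compound look Sst-dependent. Serum suppresses it by withholding iron.

Here is how to proceed.

1. Set aside one lot of casamino acids for the entire experiment.
2. Prepare medium with 0.05% serum and a few levels on either side, so you can match the amount to your lot.
3. Wash both strains and inoculate replicates at equal density. At each serum level, include no ligand, excess FeCl₃ (start with 20 µM), and 50 µM norepinephrine.
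4. Choose a level where neither strain grows without ligand, both grow with iron, and norepinephrine rescues the parent alone. Go higher if the parent still grows unaided, and lower if norepinephrine cannot rescue it. If the mutant trails even with ample iron, look for another defect in that strain.
5. Test epinephrine and L-DOPA at the chosen level, repeating the three controls on the same plate.
6. For each strain separately, calculate OD with the compound minus OD without it.

If a compound raises both strains, its benefit does not require Sst. If it raises neither, it supplies no usable iron at that dose. If it raises only the parent, conclude that it supports growth through Sst.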